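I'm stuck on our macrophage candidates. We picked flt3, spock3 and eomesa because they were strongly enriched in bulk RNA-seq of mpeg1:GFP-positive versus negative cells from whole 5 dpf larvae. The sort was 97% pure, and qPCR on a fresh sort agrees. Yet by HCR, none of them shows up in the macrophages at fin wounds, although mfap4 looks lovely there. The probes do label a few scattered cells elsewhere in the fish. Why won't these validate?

My best bet is that these genes belong to other mpeg1:GFP-positive populations. Even at 5 dpf, whole-larva sorts include dendritic-like cells (flt3, spock3), NK-like cells (eomesa), metaphocytes and neutrophils. These express mpeg1.1 themselves, so GFP and autofluorescence gates keep them. A small subset can give huge enrichment when the negative fraction barely expresses a gene. Your 97% purity only measures GFP, and the qPCR sampled the same mixture.

Run candidate HCR with mfap4 in whole mpeg1:GFP larvae and examine those scattered cells:

1. If they're GFP-positive but mfap4-negative, another lineage is likeliest. Combine the candidate probes, expecting flt3 and spock3 together and eomesa in separate cells, and add lck to check for lymphoid cells.
2. If they're positive for both, they could be dendritic-like cells sharing mfap4, or a resident macrophage subset that isn't represented at fin wounds. Map where they sit, adding apoeb for any in the brain.
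3. If they're GFP-negative, suspect autofluorescent cells or doublets in the sort. Check your gate against nontransgenic larvae and tighten the singlet gate.

Detect GFP with an antibody or probe, since HCR processing can weaken its fluorescence. I wouldn't spend time optimizing the HCR itself, given that mfap4 works and the candidates label cells.

Before staining, look up all three in a published zebrafish single-cell atlas, which may identify the populations in an afternoon. For wound macrophage genes, rerank your list by coexpression with mfap4, or sort cells positive for both GFP and a red mfap4 reporter from wounded tails. Before sequencing those, check by qPCR that flt3, eomesa, epcam (metaphocytes) and mpx (neutrophils) fall relative to total GFP-positive cells.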